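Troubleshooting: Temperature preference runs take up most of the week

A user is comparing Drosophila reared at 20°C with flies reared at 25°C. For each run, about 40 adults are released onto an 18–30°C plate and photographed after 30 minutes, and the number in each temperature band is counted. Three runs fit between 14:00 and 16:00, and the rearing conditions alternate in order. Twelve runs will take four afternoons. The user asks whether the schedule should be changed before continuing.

Keep the schedule and the 30-minute runs.

Long trials are a problem when flies are tested one at a time. A single fly settles in about three minutes, so one reading then is enough. Waiting half an hour for each creates a queue that pushes testing into later hours, when flies prefer more warmth.

Here, about 40 flies share the plate. This is a group assay, the kind for which 20–30 minutes is customary, and quick settling by lone flies does not establish that a group reaches its final distribution equally fast. The runs also already fall within a fixed two-hour window, with the conditions alternated, so time of day is controlled.

Continue as planned. Check the gradient before each run, keep lighting and humidity steady, and photograph at 30 minutes. For each run, multiply each band's temperature by its fly count, add the products and divide by the total count. Compare the rearing conditions using those means, treating each run as one replicate. If four afternoons is too long, add a second plate during the same hours and balance the conditions across plates.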